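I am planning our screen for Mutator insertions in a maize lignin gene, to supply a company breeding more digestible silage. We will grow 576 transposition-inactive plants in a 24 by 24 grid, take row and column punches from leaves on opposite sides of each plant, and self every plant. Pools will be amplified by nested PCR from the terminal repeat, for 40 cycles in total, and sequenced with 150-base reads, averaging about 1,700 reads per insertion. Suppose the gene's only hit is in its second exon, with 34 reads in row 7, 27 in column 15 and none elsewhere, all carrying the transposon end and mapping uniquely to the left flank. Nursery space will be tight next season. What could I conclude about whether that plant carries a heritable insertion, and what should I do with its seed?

My first worry is the read count. The hit has 34 + 27 = 61 reads against an average of 1,700, which might suggest a small somatic sector that never reaches the seed. But these plants are transposition-inactive, and the insertion appears in leaves from opposite sides. Even with residual activity, a sector would have to arise very early to span both, and should then contribute substantial template. That explains the scarcity poorly.

Could it be an artefact? Mispriming should not produce reads carrying the transposon end, and unique mapping argues against a paralogue. Stray contamination or index misassignment would be unlikely to give similar counts in exactly one row and one column, with no strong source elsewhere.

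Could a germinal insertion amplify this badly? Easily, because small efficiency differences compound. A junction multiplying 1.8-fold per cycle rather than 1.95-fold yields (1.8/1.95)^40, or about 4%, as much product. GC-rich sequence or a mismatched terminal repeat could do that, and could also hide the right flank. A rearrangement on that side is possible too, but would not make the insertion less heritable. I therefore put much more weight on where the reads fall than on their number.

I would conclude that the plant at row 7, column 15 very probably carries a germinal insertion, at roughly 90% confidence by my judgment. Transmission remains to be shown, as does any effect on digestibility, although an exon insertion is likely to disrupt the gene.

I would keep its selfed seed and give that family nursery space. Before planting, I would genotype about 20 seedlings with a left-flank primer and a terminal-repeat primer, sequencing the product to confirm the junction. If the parent is heterozygous, I expect about three quarters to be carriers.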